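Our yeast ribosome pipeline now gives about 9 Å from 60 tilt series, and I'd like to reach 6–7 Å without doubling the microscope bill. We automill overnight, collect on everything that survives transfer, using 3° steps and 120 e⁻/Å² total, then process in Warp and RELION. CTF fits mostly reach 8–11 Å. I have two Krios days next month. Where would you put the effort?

I'd put it into thinner lamellae and stricter selection. CTF fits of 8–11 Å suggest thickness is costing you signal, and more of the same data will gain little.

First, measure thickness in your existing tomograms, plot it against the CTF fit resolution of the untilted views, and refine equal particle numbers from the thinnest and thickest thirds. If you haven't used M, refine image warping, poses, stage angles and then defocus, which could close much of the gap for free. If thin and thick perform alike, concentrate on that refinement and particle cleaning.

For the new grids, automill to about 300 nm, then polish to 120–160 nm at 10–30 pA shortly before unloading, so finished lamellae don't collect ice overnight. Avoid going much thinner, since gallium damage extends roughly 30–60 nm into each face. Mill more than you need.

On the Krios, rank positions by filtered versus unfiltered intensity, skipping anything over about 200 nm, cracked or crystalline, and favour cytoplasm over vacuoles. Keep 3° and 120 e⁻/Å², dose-symmetric about the pretilt, at 1.5–2 Å per pixel and 2–4 µm underfocus. More dose per tilt tends to raise the CTF score without extending the fit. Beam-shift collection with PACEtomo can multiply your throughput.

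Split the two days if possible, so the first can guide the next milling. If thin lamellae prove scarce, fill the time with the next best positions, using a B-factor plot to estimate how many particles you need.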